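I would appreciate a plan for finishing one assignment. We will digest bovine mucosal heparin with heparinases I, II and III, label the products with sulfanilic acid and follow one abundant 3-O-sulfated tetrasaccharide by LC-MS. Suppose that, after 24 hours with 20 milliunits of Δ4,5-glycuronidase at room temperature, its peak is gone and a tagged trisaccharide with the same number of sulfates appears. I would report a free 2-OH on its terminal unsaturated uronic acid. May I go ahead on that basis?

Yes. The reading that causes trouble in tagged digests of bovine mucosal heparin is a peak that survives. Their 3-O-sulfated tetrasaccharides often resist glycuronidase despite having a free terminal 2-OH, so a survivor needs Δ4,5 2-O-sulfatase before it can be called 2-O-sulfated. Your peak, however, would be converted to a trisaccharide. A terminal 2-O-sulfate blocks that reaction, so cleavage shows that the position is free, whatever makes other species resist.

Carry out the work in the ordinary way.

1. Take two equal aliquots of the tagged digest and dilute them identically in your usual glycuronidase buffer.

2. Add 20 milliunits of glycuronidase to one and the same volume of buffer to the other. Keep both at room temperature for 24 hours.

3. Analyze them with the same LC-MS method and injection volume, so that their peak areas can be compared directly.

4. Extract the ion chromatogram of your tetrasaccharide from both runs. It should be present in the control and absent from the treated sample.

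5. Find the product. Removing an unsulfated, unsaturated uronic acid lowers the neutral mass by 158 Da. The trisaccharide keeps every sulfate, and it also keeps the tag, which sits at the opposite end of the chain. Allow for charge state and any adducts when you calculate the difference.

6. Record the retention times, masses and areas of the parent and the product. The loss of one together with the appearance of the other is the evidence for your assignment, so show both traces in the report.

This peak needs no sulfatase treatment, because the cleavage already answers your question. With the result you describe, report a free 2-OH on the terminal uronic acid and cite conversion to the trisaccharide as the basis.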